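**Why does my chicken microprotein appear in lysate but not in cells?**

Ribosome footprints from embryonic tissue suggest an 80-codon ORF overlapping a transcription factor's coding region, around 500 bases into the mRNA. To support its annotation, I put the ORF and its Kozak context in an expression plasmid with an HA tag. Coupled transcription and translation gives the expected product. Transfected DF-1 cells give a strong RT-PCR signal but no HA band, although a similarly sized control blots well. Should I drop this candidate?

**Best answer:** Keep it until you have tested it behind those missing 500 bases. Recognition of a start codon can depend on sequence well outside the Kozak motif. Behind a short vector leader, ribosomes may run past it, leaving abundant RNA and no visible protein. Native sequence can improve expression even while introducing upstream AUGs.

The first two steps are the decisive ones.

1. **Add two constructs.** Extend one to the 5′ end of the embryonic transcript. Make another of the same length with every upstream AUG mutated. Use the unaltered leader for questions about natural regulation, and try the mutated one for maximum signal, as upstream AUGs remain inhibitory within a leader.

2. **Run them beside the original in DF-1 cells.** Deliver them as plasmids and assay RNA as well as protein. A long leader can win clearly as DNA, win narrowly as transfected mRNA, and lose in a cell-free reaction. Your lysate product is therefore a useful gel marker but a poor predictor.

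3. **Find out where ribosomes start.** Tag a product initiated at a later AUG in a different frame. At comparable RNA levels, a shift from microprotein toward that product indicates leaky scanning. Give every construct the same 3′ region, since extending it can alter expression too.

4. **Ask whether upstream translation is needed.** A band from the AUG-free leader means that reinitiation is dispensable, although the embryo might still use it.

5. **Control for length.** Substitute unrelated AUG-free sequence matched for size and GC content, then shorten the native leader stepwise from its 5′ end. A spacer might curb leakiness without recovering protein output.

6. **Verify the band.** It should be lost when you disable the small ORF's own start.

This advice has a narrow basis in human cells and no established mechanism, and many small ORFs work without their leaders. Your three-way comparison will show whether it applies to this chicken gene.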